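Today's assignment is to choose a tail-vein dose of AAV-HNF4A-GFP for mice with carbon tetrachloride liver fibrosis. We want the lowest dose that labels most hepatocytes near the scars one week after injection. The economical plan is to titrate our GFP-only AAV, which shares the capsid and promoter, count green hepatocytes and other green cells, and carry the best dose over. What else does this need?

The cargo changes between titration and treatment, and the vector reaches a damaged organ through the blood. In mouse stroke, that combination makes a reporter a poor guide. At one week, endothelial cells account for around one in two cells labeled by intravenous PHP.eB-GFP, but one in a hundred with NeuroD1-GFP, which conceivably releases vector held up in injured vessels. I cannot assume that HNF4A in liver repeats this, nor can I assume that my two vectors agree.

I will therefore compare them at our best candidate dose, in about three fibrotic mice each, injecting by tail vein at the stage we mean to treat. Healthy mice given the reporter will show what fibrosis contributes. On day 7, I will stain matched scarred regions for GFP, hepatocyte and sinusoidal endothelial markers, and the cargo, using a vector-specific RNA probe since hepatocytes make their own HNF4A.

If the patterns differ, the remaining titration gets done with HNF4A-GFP. Either way, I will approve only a dose at which that construct meets our hepatocyte target in fibrotic liver.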